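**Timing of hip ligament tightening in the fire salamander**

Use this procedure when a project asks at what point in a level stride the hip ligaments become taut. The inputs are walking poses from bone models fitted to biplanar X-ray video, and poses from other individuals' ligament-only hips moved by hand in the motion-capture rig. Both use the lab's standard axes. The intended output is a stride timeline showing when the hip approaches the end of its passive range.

1. **Do not equate crossing the cadaver boundary with tightening.** In at least one animal of this species, normal walking reads about 20° past pooled cadaver extension. Whether the hip truly goes further or the measurements are offset is unresolved, and an offset would shift your inferred timing.

2. **Screen and pool several hips.** Look for leftover muscle and sparsely sampled poses. One unusually restricted hip can fall over 60° short of walking extension, which would make the ligaments seem taut far too early. It can also inflate the spread between specimens, so do not dismiss an excess as individual variation.

3. **Compare endpoints and combined rotations.** Matching totals can hide a shift toward extension. Inspect the frames just before toe-off, when internal rotation peaks and combinations can fall outside. Plotting all three rotations together does not remove the extension excess.

4. **Have disputed poses realigned independently.** This is the main step, because shared axes do not guarantee matching frames. Using existing scans, a colleague redoes the pelvic registration and any X-ray alignment for the walking pose and the nearest cadaver pose. Do this before raising torque or widening limits.

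5. **Compare the excess with the repeat error.** Subtract the cadaver limit from walking extension for each attempt. If the excess vanishes or is within the disagreement between attempts, count it against neither dataset. Recalculate the timeline with that error, since it blurs when the boundary is reached.

6. **If the excess persists, try whole-stride poses from other living animals.** They may show whether the motion is typical, although they do not measure ligament load.

7. **Exclude frames only on stronger grounds.** These are bone interpenetration, disarticulation or a far larger gap. Keep frames that are roughly 20° over, and report that part of the stride as a window of possible tightening, with no exact onset assigned.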